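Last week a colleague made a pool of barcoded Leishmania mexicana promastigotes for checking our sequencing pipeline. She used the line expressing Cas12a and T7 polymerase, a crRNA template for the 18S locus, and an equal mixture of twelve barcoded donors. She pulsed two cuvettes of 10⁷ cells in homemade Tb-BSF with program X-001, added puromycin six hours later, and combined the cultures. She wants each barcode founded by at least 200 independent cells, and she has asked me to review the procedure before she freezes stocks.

Her procedure suits the job. The thing to check is how many independent transfectants she needs, compared with how many the buffer can supply.

Tb-BSF becomes a bottleneck when a pool requires millions of integrations. Even with Cas12a cutting, it gives only about one transfectant per 2,000 L. mexicana cells. For a pool that large, I would recommend the Lonza Basic Parasite Nucleofector kit with 10⁸ cells per cuvette, since the kit is roughly 20-fold more efficient on the same program.

She has twelve barcodes, however, so her requirement is 12 × 200 = 2,400 transfectants. Her 2 × 10⁷ cells should have supplied around 10,000, which is about four times that number. Repeating the work with the kit would add expense without meeting any further need.

She should continue selecting for both the donor and the Cas12a construct, subculture at 10⁷ cells/mL, and carry well over 2,400 viable transfectants each time. The yield is only an estimate, so she should sequence the pool against the donor mixture to check representation. She can then freeze her stocks as planned.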